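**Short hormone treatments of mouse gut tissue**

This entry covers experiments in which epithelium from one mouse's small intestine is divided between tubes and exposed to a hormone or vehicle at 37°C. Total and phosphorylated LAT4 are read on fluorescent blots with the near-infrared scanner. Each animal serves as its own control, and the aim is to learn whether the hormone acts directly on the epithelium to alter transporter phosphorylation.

1. **Start from isolated villi.** Scraping saves time but can destroy LAT4, probably by giving digestive proteases access to torn cells. Pairing cannot help when both tubes lose their signal.
2. Chill calcium- and magnesium-free PBS to 0–4°C and add protease inhibitors to slow digestion.
3. Open and wipe the gut, then shake pieces hard in three changes of PBS. This removes enzymes while cells are whole.
4. Rotate in cold 2 mM EDTA for 30 minutes to weaken attachment. Dislodge villi by inversion in new PBS, collect at about 400 × g for five minutes, and rinse away debris.
5. Divide and treat for about 10 minutes, never beyond 20, because LAT4 also decays in warm villi.
6. Chill and sonicate with protease and phosphatase inhibitors to preserve the response, then prepare membranes and blot.
7. Divide actin-normalized phospho-LAT4 by actin-normalized total LAT4 to account for transporter abundance.
8. Trial the whole sequence before any large experiment, watching for fading full-length bands and smaller products. These precautions come from bench experience, and the size of the losses is uncertain.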